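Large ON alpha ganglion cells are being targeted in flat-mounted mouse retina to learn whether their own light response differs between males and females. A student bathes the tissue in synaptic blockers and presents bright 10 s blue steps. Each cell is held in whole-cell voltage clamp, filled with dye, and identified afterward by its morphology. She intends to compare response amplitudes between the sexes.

**1. When does recording under synaptic blockers overlook melanopsin input?**

It does so when cells are detected by their spikes, as on an extracellular array. A weak melanopsin current probably adjusts synaptically driven firing but cannot reach threshold alone, so a survey can miss roughly two thirds of candidates. Such surveys benefit from an earlier, drug-free comparison of cone-matched, rod-saturating spectra that differ for melanopsin. Cells then count if they either respond under blockade or fire more to the melanopsin-rich light late in the step without a matching onset increase. Experience with that addition varies between labs, so anyone adopting it should check it in melanopsin knockouts.

**2. Does this student face that problem?**

She does not, because voltage clamp measures the current directly, including current too small to cause a spike. Her cells are also identified by shape, so a weak response does not remove one from the sample. Blockade is the right way to isolate the intrinsic response, which a drug-free spectral comparison could not establish.

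**3. How should she carry out the measurement?**

She should dark-adapt all retinas equally and minimize light exposure while targeting cells. She then applies the blockers, such as 80 µM DNQX and 130 µM DL-AP4, and confirms that fast synaptic responses to brief flashes disappear. Keeping holding potential and temperature constant, she records a stable baseline, delivers the calibrated step, and allows full recovery before repeating it.

For each cell, she subtracts the baseline and measures the slow inward current. She excludes recordings with unstable access resistance, but keeps healthy, morphologically confirmed cells however small their responses. Finally, she samples similar retinal locations in both sexes and compares amplitudes with the mouse as the unit of replication.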